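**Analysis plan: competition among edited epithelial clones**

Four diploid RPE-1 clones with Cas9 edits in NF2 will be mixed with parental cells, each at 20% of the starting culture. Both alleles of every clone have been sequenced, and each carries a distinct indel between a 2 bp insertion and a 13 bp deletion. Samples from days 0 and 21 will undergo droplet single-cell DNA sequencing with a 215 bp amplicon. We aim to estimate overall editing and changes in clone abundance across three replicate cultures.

**Rationale.** We will use the called genotype frequencies without adjustment. Droplet assays can under-report deletions longer than about 40 bp, particularly when the product drops below roughly 170 bp. Those limits are tentative, but where such alleles are common, an unvalidated amplicon warrants planning on the small-indel frequency alone. Here every allele is known, and the smallest product is 215 − 13 = 202 bp, an ordinary length for a panel. The standard analysis therefore applies.

1. **Expected editing.** Four fifths of the starting cells are edited on both alleles, so we expect about 80% edited alleles on day 0, in line with bulk sequencing of the same mixture.

2. **Sample size.** We want about 200 genotyped cells from any clone that falls to 5% of the culture. Assuming a genotyping rate of 0.80, this requires 200 / (0.05 × 0.80) = 5,000 captured cells per sample. We will update the rate after the first run.

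3. **Genotype calls.** We will require at least ten reads at the target and an allele fraction of at least 20%. Per-cell depth and the proportion of uncalled cells will be reported for each sample.

4. **Clone assignment.** Cells will be matched to a known allele pair or to the parental genotype. Barcodes combining alleles from different lines will be removed as probable doublets. Cells showing only one of a clone's unique alleles will be assigned to that clone and tallied as ordinary allelic dropout.

5. **Estimates.** Each clone's frequency will be its cell count divided by all assigned cells. Because every clone is biallelically edited, the four frequencies sum to the edited allele fraction.

6. **Change over time.** For each culture, we will calculate the change in the log ratio of each clone to parental cells between days 0 and 21. We will report the mean and its 95% confidence interval, treating cultures as the replicates.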